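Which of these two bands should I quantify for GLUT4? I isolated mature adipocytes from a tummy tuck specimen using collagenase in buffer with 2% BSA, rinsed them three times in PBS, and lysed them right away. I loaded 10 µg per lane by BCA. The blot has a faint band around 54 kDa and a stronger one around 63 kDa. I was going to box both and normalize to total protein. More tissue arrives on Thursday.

Don't count the upper band, which is probably antibody sticking to leftover BSA. An anti-BSA probe will show whether they line up. Rinsing does not reliably remove albumin, and because BCA and the stain both count it, even your real 54 kDa band reads too low.

On Thursday, leave BSA out of everything, including the collagenase step. Digest, wash three times in albumin-free DPBS with glucose and gentamicin, and lyse immediately. Yield does not appear to suffer, but the evidence is thin, so digest one portion with BSA to compare recovery.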